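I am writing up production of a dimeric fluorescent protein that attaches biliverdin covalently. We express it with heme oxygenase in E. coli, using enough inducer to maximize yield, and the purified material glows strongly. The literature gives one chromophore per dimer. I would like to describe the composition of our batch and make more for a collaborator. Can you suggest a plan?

Measure the loading before quoting it, because it can shift severalfold with expression level. Strong induction probably outstrips the biliverdin supply, so even glowing material may be mostly empty.

Repeat the culture with tenfold less inducer and run both preparations on denaturing intact LC-MS. Sum over both forms, deconvolute, and take f = holo/(apo + holo), assuming they ionize alike. Report 2f chromophores per dimer, which may exceed one after gentle induction. Pick your collaborator's conditions on loading and yield together. Evidence across proteins is sparse, so let this comparison decide.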